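Flow cytometry counts are used to confirm that dendritic cells have been depleted from mice. In inflamed lungs, a broad count can stay level despite successful depletion, because inflammatory dendritic cells increase while conventional ones disappear. Counting each subset reveals the loss.

A shape score for fungal pellets can also stall during real recovery. Pellets become rounder but more ragged, probably because normal filaments return in patches, and the formula offsets one against the other. In each case, combining before inspecting erases the finding.

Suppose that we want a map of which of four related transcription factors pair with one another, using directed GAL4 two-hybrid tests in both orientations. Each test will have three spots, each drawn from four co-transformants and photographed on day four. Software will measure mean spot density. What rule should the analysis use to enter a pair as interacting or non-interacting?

Any rule would be applied to an average over distinct individuals, and averages understate a response that only some of them share.

| Case | Combined reading | What it can hide |
|---|---|---|
| Lung | Total cell count | A depleted subset |
| Fungus | Shape score | Improved roundness |
| Yeast | Mean spot density | A few responding colonies |

The first two involve cancellation. The yeast risk is dilution and unlucky picking, so the sample must be enlarged as well as separated. Otherwise the map may lose true links and make the factors look too selective.

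No density threshold fixes this. On limited evidence, real partners can activate reporters in only 5–20% of colonies, and at 5%, all twelve colonies fail more than half the time. Score 50–100 individual colonies per plasmid pair, with equal numbers for both empty-vector controls, and compare positive fractions by Fisher's exact test. For scale, 6/100 against 0/100 gives a P of about 0.03. Enter a link when the excess recurs in an independent transformation. Enter zero positives among n colonies as "not detected", with a 95% upper bound of roughly 3/n.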